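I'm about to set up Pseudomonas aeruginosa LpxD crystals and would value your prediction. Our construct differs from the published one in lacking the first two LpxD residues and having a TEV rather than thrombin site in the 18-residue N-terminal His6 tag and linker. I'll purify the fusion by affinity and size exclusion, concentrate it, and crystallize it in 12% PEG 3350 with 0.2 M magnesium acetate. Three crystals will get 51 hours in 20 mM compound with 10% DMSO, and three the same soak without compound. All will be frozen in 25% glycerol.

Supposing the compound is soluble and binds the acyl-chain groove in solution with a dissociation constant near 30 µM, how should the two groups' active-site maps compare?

The first comparison is between ligand supply and demand. At 20 mM, the compound is about 670 times its dissociation constant, giving over 99% occupancy if solution affinity holds. A crystal 100 µm across occupies about 1 nL and contains roughly 15 pmol of sites, whereas a 2 µL soak supplies 40 nmol. Even with diffusion slowed a hundredfold in the lattice, filling should take minutes to hours, well within 51 hours.

The retained tag is a possible competitor. An 18-residue extension could reach a neighbouring molecule, and the TEV sequence contains aromatic and aliphatic residues that might settle in a groove. However, it would have to occupy that particular site and weaken binding about 700-fold, roughly 4 kcal/mol, just to halve occupancy. Even a tenfold penalty from the tag, DMSO and packing together leaves about 98%. Such linkers are usually disordered, and nothing about these changes points to a tight plug. The changes could alter packing, but the compound-free crystals will reveal any ordered peptide in the site.

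Loss during cryoprotection is the faster process. A 30 µM ligand probably dissociates in well under a second, although escape from the crystal is slowed by diffusion and repeated rebinding. A dip of a few seconds should therefore cost little, while minutes in ligand-free glycerol could lower occupancy. Including compound in the cryoprotectant removes this concern.

Provided the crystals diffract adequately, the compound-soaked group should show clear, compound-shaped difference density in the acyl-chain grooves between subunits, at high occupancy and with at most modest side-chain adjustments. The controls should show essentially the same protein structure, with water or scattered glycerol, acetate, DMSO or PEG density there. Omit maps, and soaked-minus-control difference maps if the crystals are isomorphous, should distinguish the two. There is no need to remove the tag beforehand.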